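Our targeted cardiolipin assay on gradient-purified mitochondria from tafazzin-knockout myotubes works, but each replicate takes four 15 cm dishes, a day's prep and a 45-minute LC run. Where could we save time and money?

Drop the mitochondrial purification and extract lipids from whole myotubes. Cardiolipin is almost exclusively mitochondrial, so the gradient adds little unless you need submitochondrial localisation or content per mitochondrial protein. Assuming you use MS detection, one six-well well or a 6 cm dish should suffice.

Add your internal standard before extraction and report the monolysocardiolipin to cardiolipin ratio, the standard readout of tafazzin deficiency, alongside species normalised to protein. Measure citrate synthase if mitochondrial mass might differ, and freeze washed pellets at −80°C for batch extraction.

Then try a 15 to 20 minute gradient on a short C18 column, keeping the long run for resolving isomers. Before switching, compare both workflows on the same knockout and control cultures, checking ion suppression and whether monolysocardiolipin remains detectable in controls. If the knockout ratio is higher in whole cells, purification may have been losing the most damaged mitochondria, which may not sediment like healthy ones. Assay the fractions you normally discard to check.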